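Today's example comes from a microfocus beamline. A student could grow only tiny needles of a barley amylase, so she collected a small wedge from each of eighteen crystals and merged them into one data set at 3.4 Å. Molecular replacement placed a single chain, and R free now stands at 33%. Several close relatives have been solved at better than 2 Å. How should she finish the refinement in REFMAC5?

The number to notice is 3.4 Å. However the data were collected, that resolution changes how we treat hydrogens. You might add riding hydrogens because they supply steric information without costing any parameters. Yet in REFMAC5, at worse than 3 Å, they usually raise R free by about half a percentage point. So she should write MAKE HYDROGEN NO. Nobody has established the cause, and newer versions may behave differently, which she can check by running the job both ways.

You might also want a small fixed X-ray weight. That usually does slightly worse, so she keeps the weighting automatic.

Now she uses those relatives. ProSMART generates restraints from ones with at least 75% identity and coverage. She runs 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, with jelly-body off. Then she refines that output for 20 cycles with only jelly-body restraints, at sigma 0.01. Why two runs? The first pulls her model towards the relatives, and the second lets it settle into her own data.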